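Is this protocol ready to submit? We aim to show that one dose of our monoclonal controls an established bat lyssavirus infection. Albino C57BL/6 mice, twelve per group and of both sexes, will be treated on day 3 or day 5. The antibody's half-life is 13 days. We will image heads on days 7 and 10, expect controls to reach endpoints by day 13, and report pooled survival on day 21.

The experiment finishes while the treatment is still wearing off. An agent that is being held in check can persist out of sight and advance again as the pressure eases, so good health during that period is predicted equally by delay and by real control.

The fraction of antibody left is 0.5^(days since dosing/half-life), or about 40% on your last day. Virus can surge when a half to a third remains, two to three weeks after dosing. You would be stopping in the middle of that window, with head scans that miss replication at the inoculation site, and could greatly overstate survival.

I would revise it first. One dose may do no more than delay disease, intact immune system or not, and mice can die as late as ten weeks after infection. Published outcomes vary, so treat this as something to test with your antibody. Extend follow-up to about four months and image the inoculation site, spine and brain throughout. Check animals more often whenever brain signal rises, as illness can follow within days. Test apparent cures by quantitative RT-PCR, because imaging misses low burdens. Finally, report day 3 and day 5 separately. The earlier dose would ordinarily do better, but there is a hint of exceptions, and pooling would hide one.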